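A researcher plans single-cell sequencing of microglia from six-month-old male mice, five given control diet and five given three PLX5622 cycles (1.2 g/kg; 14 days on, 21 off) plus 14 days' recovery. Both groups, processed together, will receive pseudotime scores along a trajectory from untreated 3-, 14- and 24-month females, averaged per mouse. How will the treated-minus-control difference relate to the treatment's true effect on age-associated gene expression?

My first question is whether a female trajectory can fairly score male cells. Microglial expression does differ by sex, so six-month-old males might land somewhat away from where equivalent females would. But both compared groups are male, the same age and processed together, so a shared sex or batch offset largely subtracts out. To reverse or erase the difference, ageing would have to involve largely different genes in males, or the offset would have to pin both groups at an end of the trajectory. Neither seems likely. The sexes share the main shift from homeostatic towards inflammatory and lipid-handling genes, differing more in degree, and six months lies within the reference range.

I also wonder whether newly repopulated cells could score as old simply because they are still dividing or transiently activated. The last drug exposure, however, ends 35 days before collection, counting the final 21 days off and the recovery period. The repopulation burst mostly subsides within roughly two to four weeks, so it should contribute little. Persistent changes in age-associated genes are the effect being measured.

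I therefore expect the treated-minus-control difference to track the true effect in direction and approximate relative size. It should be positive if the cycles shift expression towards the aged state, near zero if they leave it unchanged, and negative if they make it more youthful. I would report it in pseudotime units, since the scale need not be linear in months.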